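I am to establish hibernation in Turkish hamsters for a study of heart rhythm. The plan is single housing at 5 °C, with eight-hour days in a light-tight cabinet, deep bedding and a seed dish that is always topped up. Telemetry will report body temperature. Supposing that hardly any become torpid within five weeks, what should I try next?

I would ordinarily suspect stray light, but the cabinet excludes it. What strikes me is that I would be accepting a negative from a setting that lacks one of the pressures of real life, and responses that depend on that pressure would stay hidden. An antifungal can look useless against *Cryptococcus* in air, yet work at the carbon dioxide level of tissue, possibly because the gas changes the fungal membrane.

My equivalent of ordinary air may be a winter without scarcity, in which case I could wrongly write off these animals as poor hibernators. For Turkish hamsters, that is only a suspicion.

In Syrian hamsters, though, food strongly governs onset. After three weeks of cold and short days, animals of 115–135 g given 10 g, then 5 g, then 3 g daily hibernate about ten days later, instead of taking three months overall. I cannot assume that those rations transfer. I will seek approval for a gradual reduction scaled to measured intake, with hoards cleared, daily breathing checks and agreed weight-loss limits. If food is the obstacle, restricted animals should enter torpor before equally acclimated fed ones. I will score spontaneous rewarming separately.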